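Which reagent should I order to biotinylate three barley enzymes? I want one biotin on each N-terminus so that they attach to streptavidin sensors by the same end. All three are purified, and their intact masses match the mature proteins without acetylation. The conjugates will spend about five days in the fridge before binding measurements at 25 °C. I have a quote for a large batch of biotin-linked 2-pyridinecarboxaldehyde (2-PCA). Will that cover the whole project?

**Best answer:** It might, but try several reagents on each enzyme before ordering. Yield, site and stability belong to the protein and reagent together. Although 2-PCAs cyclize at the N-terminus, they can also leave lasting adducts elsewhere, even at sites other than lysine. One biotin's worth of added mass therefore does not tell you where it sits.

1. Check residue two, because proline there prevents cyclization with 2-PCAs and triazolecarbaldehydes.
2. Buy small amounts of two or three 2-PCAs, since close analogues can differ sharply in stability. Add a triazolecarbaldehyde and alternatives such as an oxazoline, 2-ethynylbenzaldehyde, or benzaldehyde with cyanoborohydride. Those last three also react with lysines.
3. Incubate each enzyme at 50 µM with 100 equivalents of each reagent separately in phosphate, pH 7.5, for 23 hours at 37 °C. Reduce ethynylbenzaldehyde to 10–25 equivalents to limit overlabeling.
4. Take intact mass spectra before and after 24 hours of dialysis at 4 °C. With 2-PCAs, peaks 18 Da above the expected dehydrated product warn of off-target attachment.
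5. Divide the singly labeled intensity by the total for all forms, including unmodified enzyme. Report multiple labeling separately.
6. If multiple labels survive dialysis, suspect the singly labeled material too. Locate its label by digestion and tandem mass spectrometry, or drop that reagent.
7. Follow samples for five days at 4 °C, and at 25 °C for the length of your assay, dialyzing so that released label cannot reattach. Loss is 1 − (current labeled fraction / initial labeled fraction). If your assay buffer is protein-rich, also challenge with 1,000 equivalents of a dipeptide.

Pick whatever leaves the most correctly placed single label on measurement day, and confirm with its biotin version. Order one reagent only if all three enzymes pass. Evidence for these stray adducts is thin and their frequency is unknown, so your own spectra must decide.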